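Half an hour in a cyclic AMP mimic can change the verdict on a peptide. In resting sensory neurons, the peptide leaves sodium current alone. After this stimulation it lowers the current, probably because newly delivered channels depend on the anchor that it disrupts. Recording more resting cells is unlikely to help.

Similarly, two strains of cheese bacteria may barely digest themselves in plain buffer at 30 °C, however long the list of replicates. At 37 °C, one can break down faster than the other. The mechanism is uncertain, but in both examples a change of conditions exposes what repetition would miss.

**Exercise**

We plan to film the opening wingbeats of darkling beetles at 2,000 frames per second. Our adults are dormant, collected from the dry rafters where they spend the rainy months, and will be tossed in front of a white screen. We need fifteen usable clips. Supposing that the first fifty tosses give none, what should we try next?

**Solution**

Every attempt repeats one condition that may ask nothing of the subject, and a capacity that is not called upon looks absent. The beetles match the unstimulated neurons, and further tosses match further replicates in cool buffer. We could abandon the filming in the belief that a perfectly capable stock cannot fly.

Unlike the cells, the beetles probably need a motive, so warmth or a drug is not the lesson to borrow. Light and food also fail to draw them. What dormant darkling beetles do respond to is wetness.

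Focus the camera just above an earthen tile standing half covered in a tray of water. Keep the tile away from the sides so that nobody can walk off, and place about 20 beetles on the wet top. Time the first takeoffs to learn how long to record. If there are none, check the setup with active beetles, if available, and try another escape stimulus.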